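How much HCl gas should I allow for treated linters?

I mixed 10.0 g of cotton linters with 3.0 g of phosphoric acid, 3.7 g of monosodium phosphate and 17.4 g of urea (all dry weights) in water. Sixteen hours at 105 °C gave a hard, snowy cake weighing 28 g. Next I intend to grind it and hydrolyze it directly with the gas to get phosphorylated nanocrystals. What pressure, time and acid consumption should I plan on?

Your cake needs more oven time before it sees any gas. You started with 34.1 g of solids. Subtracting the urea leaves 16.7 g, and a finished cake should weigh about that plus a little retained ammonia. At 28 g, you have roughly 11 g still to lose.

That matters because an unwashed, partly cured cake goes black almost on contact with HCl at room temperature, and no rinse will rescue it. Urea residues seem to be to blame, although the mechanism is unknown. Being snowy and hard is no assurance.

Put it back at 105 °C with ventilation and weigh it morning and evening. Expect a steady fall followed by a slower tail as labile products decompose. Take it out when the weight barely changes, typically after two to three days in total. Slight surface browning is fine.

Grind it, let it pick up about 6% moisture, and try a spatula tip in the gas. Cure longer if that blackens. Otherwise, use about 1.1 bar for four hours, and expect your batch to retain 1.7–3.0 g of HCl.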